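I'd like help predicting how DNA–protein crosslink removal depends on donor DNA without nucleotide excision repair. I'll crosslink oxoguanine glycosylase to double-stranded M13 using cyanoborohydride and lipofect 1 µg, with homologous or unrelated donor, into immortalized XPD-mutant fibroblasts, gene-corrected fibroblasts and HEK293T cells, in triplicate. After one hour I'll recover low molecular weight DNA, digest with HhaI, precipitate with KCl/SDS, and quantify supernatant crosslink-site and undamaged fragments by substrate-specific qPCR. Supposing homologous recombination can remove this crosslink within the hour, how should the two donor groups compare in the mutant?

Let's start with what reaches the tube. HhaI separates the crosslink site from the reference fragment, and KCl/SDS pulls down whatever still carries protein. Removal therefore raises the supernatant ratio of site to reference. Free homologous donor could mimic that, but substrate-specific qPCR should exclude it.

Now we count molecules. One microgram of roughly 7 kb duplex is about 10¹¹ copies, or 10⁵ per cell if we assume a million cells. Only a fraction reaches nuclei within an hour, so recovered DNA that never met repair enzymes will dilute the signal. If a tenth were accessible and half of that were repaired, we would see only five percentage points. Limited repair capacity would compress it further. However, both donor groups share these limits, so they shrink the difference without reversing it. Likewise, proteolysis or incomplete crosslinking could put fragments in the supernatant, but that background should be similar with either donor.

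We should also ask whether one XPD line fairly represents loss of excision repair. XPD belongs to TFIIH, so mutations can affect transcription, and some leave residual repair. To erase the donor effect, residual repair would have to clear nearly all accessible substrate within the hour, or the mutation would have to cripple recombination. Neither is likely in a repair-deficient line, since XPD is not a core recombination factor. We are also comparing donors within the same cells, with the corrected line available to show what restoring XPD changes.

So we expect more crosslink removal with homologous donor in the mutant, seen as a higher supernatant ratio of site to undamaged fragment. The unrelated-donor group should stay near background, plus any donor-independent removal. Corrected fibroblasts and HEK293T cells should show more removal without a homologous donor because excision repair works. The mutant's gain may be modest, but it would support homology-dependent removal that does not need normal excision repair.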